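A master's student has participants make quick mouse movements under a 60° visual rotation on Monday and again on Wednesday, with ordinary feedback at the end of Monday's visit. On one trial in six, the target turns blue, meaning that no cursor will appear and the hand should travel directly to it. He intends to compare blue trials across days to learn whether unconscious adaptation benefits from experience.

**1. Why might blue trials improve without any such benefit?**

Participants do not always abandon their strategy on cue. If a fraction λ persists, the measured change is about the implicit change plus λ times the change in aim. On Wednesday they recall a solution that took time to discover on Monday, so the second term is large early on. A tenth of an extra 30° would add 3°, enough to hide a real decline. The evidence for leakage is indirect, so he should check his task against a clamped version.

**2. What should he measure instead?**

If aiming is allowed, he should collect aim reports before all reaches, identically on both days, and subtract them from hand angles. Participants always try to land the cursor on the target.

A clamp is cleaner. The cursor travels 15° off target regardless of the hand, for 80–100 cycles of four targets per day. Participants are told this and asked to disregard it and move straight.

Either way, he should finish each exposure with about ten straight-to-target cycles without feedback, after equal pauses, because adaptation decays quickly. With a clamp, these aftereffects should approach late learning, reaction times should stay flat, and participants should deny re-aiming.

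**3. How can he make the comparison between days fair?**

First, he must remove residual adaptation. A rotation needs at least as many ordinary-feedback cycles as learning cycles. A clamp needs reversing until median hand angle holds within 5° of the target for six cycles, then thirty or more ordinary cycles. He should look for rebound after one-minute rests.

Second, washout feedback itself weakens later adaptation by a few degrees. He therefore needs a first-exposure control with matched ordinary practice, using new participants or distant targets. Washing out without feedback may leave adaptation behind.

Finally, he should preselect windows, such as cycles 3–7 and the final ten, use two-sided tests, and run a cluster permutation test across the curves. Early differences are less certain and need more participants.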